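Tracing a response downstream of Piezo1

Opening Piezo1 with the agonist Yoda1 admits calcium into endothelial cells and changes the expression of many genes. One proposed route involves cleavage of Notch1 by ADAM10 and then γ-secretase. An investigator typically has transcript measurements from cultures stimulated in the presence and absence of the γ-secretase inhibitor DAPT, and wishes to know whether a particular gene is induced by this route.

An inhibitor locates a step in a pathway only if the earlier steps remain intact. DAPT may fail this requirement, since at 10 µM it can remove about 30% of the calcium response to Yoda1. A modest decline in expression is consequently insufficient to implicate γ-secretase or Notch, although near-complete loss is harder to explain through calcium. The figure has limited support and no known mechanism. It should be measured locally and never applied as a correction factor.

Begin with a crossed design, in which unstimulated and Yoda1-stimulated cells each receive vehicle, DAPT or the ADAM10 inhibitor GI254023X. At 5 µM, the latter can suppress Notch1 cleavage without measurably disturbing calcium entry. Collect protein for cleaved Notch1 after 30 minutes and RNA after two hours, including HES1, HEY1 and DLL4 as positive controls. Express all values relative to the common vehicle control, because inhibited basal cleavage may approach background.

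The essential companion measurement is calcium entry under identical doses and inhibitor timing. Incubate parallel wells with 2 µM fura-2-AM for one hour, wash for 30 minutes, and acquire a 60-second baseline before stimulation. Calculate the area of the 340/380 ratio above baseline over a fixed interval that includes the sustained response. After subtracting each matching control without Yoda1, calculate:

Fractional loss = 1 − (area with inhibitor / area with vehicle).

This loss cannot simply be deducted from the transcriptional loss, as the two need not be proportional. A plausible, though unvalidated, alternative is to compare induction at a lower Yoda1 dose that reproduces the calcium signal seen with DAPT.

Finally, because both proteases have other substrates, test NOTCH1 knockdown and check its calcium response too. Dependence is supported when treatments that preserve entry diminish induction. An effect confined to DAPT, despite blocked cleavage with the other treatments, points upstream.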